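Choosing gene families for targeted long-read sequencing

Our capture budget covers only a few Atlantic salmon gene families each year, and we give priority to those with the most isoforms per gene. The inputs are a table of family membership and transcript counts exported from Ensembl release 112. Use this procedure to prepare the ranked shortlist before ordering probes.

1. Tally counts across the full annotation first. This release tops out at ten, which may reflect a software restriction. Recheck after any update, because the ranking depends on what the top value means.

2. Record each ten as "≥10". A plain average treats these as exact and could demote the very families we most want.

3. Give every family a column showing its share of ≥10 genes. Its mean is understated by that share times the average number of isoforms omitted from those genes, which the export cannot reveal.

4. In a second column, average only genes below ten, applying the same rule to all families. This removes ambiguous entries, but never rank on it alone, since it discards each family's richest members.

5. Shortlist using both columns. Flag families whose position depends on which column you use, because the annotation may not settle their order.

6. Keep ≥10 genes on the capture panel. Their long reads can show whether they exceed ten, whereas annotated numbers alone cannot establish real isoform output.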